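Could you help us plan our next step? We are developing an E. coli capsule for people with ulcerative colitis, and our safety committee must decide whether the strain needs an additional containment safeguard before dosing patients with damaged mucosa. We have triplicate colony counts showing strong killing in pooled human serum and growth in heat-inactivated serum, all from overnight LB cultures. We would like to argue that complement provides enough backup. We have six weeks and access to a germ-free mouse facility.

Most teams would submit those counts, but LB cultures can overstate safety. A strain killed after LB may multiply in serum after minimal medium, which would overturn your argument. Test that before deciding on containment.

1. Wash starters of your strain and of sensitive and resistant controls. Dilute each 1:100 into LB and into M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Omit iron, yeast extract and casamino acids, supplying only what a strain requires.
2. Grow at 37°C for 16–24 hours, using growth curves to match phase.
3. Wash twice in PBS and adjust to about 10⁶ CFU/mL in PBS with calcium and magnesium. Calibrate optical density for each strain and medium. Proceed promptly, with no rich-broth recovery.
4. Meanwhile, colonize germ-free mice with your strain alone for five days. Suspend fresh feces, spin slowly to remove debris, then wash and dilute the bacteria as above. Do not culture them, because they may lose their gut-adapted state.
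5. Combine one part of each preparation with nine parts normal or heat-inactivated serum from one pool. Plate at zero, one and three hours.
6. Calculate F = CFU(t)/CFU(0), uncapped. Below one means killing, near one means persistence, and above one means replication. Complement's contribution is log₁₀(F in inactivated serum/F in normal serum).
7. Repeat on separate days, verify the controls in both media, and report every condition.

Give the committee the highest survival in normal serum. If any preparation persists or multiplies, do not cite complement as grounds for omitting the safeguard. Consistent killing in all three supports your argument.

Expect fecal cells to resemble the M9 cultures, but keep step 4, especially if the media disagree. That resemblance rests on few strains in mice lacking other microbes, and its mechanism is unknown. Growth in serum would flag a hazard without proving gut escape or disease in patients.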